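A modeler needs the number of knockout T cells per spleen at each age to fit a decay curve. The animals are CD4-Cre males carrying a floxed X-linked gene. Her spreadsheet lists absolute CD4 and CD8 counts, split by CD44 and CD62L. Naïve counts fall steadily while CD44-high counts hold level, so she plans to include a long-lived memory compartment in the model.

Each observed count is a sum, N = M + E, of mutants and cells that escaped deletion. Initially E is below 1% of N. If mutants persist and divide poorly, lymphopenia drives escapees to expand and turn CD44-high. N can therefore plateau while M approaches zero, and counts alone cannot separate the terms.

DNA supplies the missing equation. Each male escapee carries one intact exon and each mutant carries none, so exon abundance relative to Cre-negative floxed male cells is r = E/N.

Because efficient PCR doubles its product each cycle, halving the template delays Ct by one. Define ΔCt as floxed exon Ct minus unaffected locus Ct, and ΔΔCt as sample ΔCt minus control ΔCt. It follows that r = 2^(−ΔΔCt) and M = N(1 − r).

Outgrowth varies by subset and can start early, so measure r in sorted naïve, CD62L−CD44+, and CD62L+CD44+ cells of both lineages at every age. Then fit the curve to M. A plateau made of escapees reflects replacement of failing mutants and cannot justify a mutant memory compartment.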